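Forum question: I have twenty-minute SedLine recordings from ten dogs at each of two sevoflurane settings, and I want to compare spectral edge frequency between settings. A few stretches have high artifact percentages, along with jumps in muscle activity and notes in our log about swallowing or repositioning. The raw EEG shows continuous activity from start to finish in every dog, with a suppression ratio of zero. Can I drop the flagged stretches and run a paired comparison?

Best answer: Yes, go ahead. Dropping flagged data becomes risky when a dog is deep enough for heavy burst suppression, because SedLine can mistake the flattened EEG for artifact and the filter then removes the deepest periods. Low artifact alone would not settle the matter, since suppression can also go unflagged. But your raw traces are continuous throughout, and the suppression ratio agrees. There are no flat periods to lose, and the muscle activity and log give your flags an ordinary explanation.

The standard procedure will do.

1. Fix one artifact threshold before looking at the difference between settings, and apply it to every recording.

2. Remove the epochs that exceed it. Muscle activity adds fast frequencies and handling can add large slow swings, so leaving them in could shift the spectral edge in either direction. If you use the monitor's smoothed values, trim a consistent short margin after each event too.

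3. Record how many minutes remain for each dog at each setting. The lighter setting may lose more, since swallowing is likelier there.

4. Calculate one mean or median spectral edge frequency per dog per setting. Neighboring epochs are not independent, so your sample size is ten dogs.

5. Subtract one setting from the other within each dog and plot the ten differences. If they look roughly normal, use a paired t test, with t = mean difference / (standard deviation of the differences / √10) on nine degrees of freedom. Give the mean difference and its confidence interval.

6. Repeat the calculation without exclusions as a routine sensitivity check, keeping the cleaned version as your main result.

In your methods, state the threshold, the amount removed at each setting, and that the EEG remained continuous while the excluded stretches coincided with movement.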